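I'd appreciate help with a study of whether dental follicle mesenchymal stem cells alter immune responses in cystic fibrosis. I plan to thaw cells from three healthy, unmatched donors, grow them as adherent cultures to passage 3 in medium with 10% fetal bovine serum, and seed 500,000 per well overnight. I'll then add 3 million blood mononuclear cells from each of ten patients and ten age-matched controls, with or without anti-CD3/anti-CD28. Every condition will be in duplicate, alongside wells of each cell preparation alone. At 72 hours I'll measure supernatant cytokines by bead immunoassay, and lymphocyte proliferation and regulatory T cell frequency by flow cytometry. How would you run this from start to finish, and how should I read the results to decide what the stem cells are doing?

Run it as planned, comparing each person's cells with and without stem cells. Less stimulated proliferation, with less IFN-γ and TNF, would indicate suppression.

Confirm the usual passage 3 phenotype (CD73/CD90/CD105 positive, CD45/CD34/CD14 negative), seed six-well plates, and add proliferation-dye-labelled mononuclear cells, testing each stem cell donor separately. At 72 hours, freeze clarified supernatants and stain for viability, CD45, CD3, CD4, CD8, CD25, CD127 and FOXP3. Average duplicates, then test the treatment-by-disease interaction, accounting for participant and donor, to see whether patients respond differently.

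Carried-over donor leukocytes are unlikely to contribute, because three adherent passages wash away lymphocytes and greatly dilute macrophages. The stem-cell-only wells show baseline secretion, although stem cells make more IL-6 beside activated lymphocytes. Unstimulated cocultures reveal any response to the unmatched cells, which should be slight by 72 hours.

Preserved viability distinguishes suppression from killing. More CD25-high, CD127-low, FOXP3-positive cells would support a regulatory shift, provided absolute numbers also rise, although activation alone can transiently induce FOXP3.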